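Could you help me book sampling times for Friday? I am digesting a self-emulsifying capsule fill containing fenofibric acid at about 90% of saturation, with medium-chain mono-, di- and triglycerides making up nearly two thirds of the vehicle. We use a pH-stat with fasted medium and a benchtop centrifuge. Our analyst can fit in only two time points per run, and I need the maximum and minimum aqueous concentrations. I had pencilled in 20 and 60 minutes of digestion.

Move your samples to just before enzyme addition and about 5 minutes after it. Before digestion, drug in fine droplets stays in the supernatant, so that is your likely maximum. Early digestion can drive it into dense oil and precipitate, from which it partly returns, so your pencilled times could miss both extremes. Inhibit lipase immediately, spin both samples identically, and avoid the oil above the pellet. The supporting evidence is narrow, so use one extra run to compare 5 minutes with a later point, or ideally a full time course.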